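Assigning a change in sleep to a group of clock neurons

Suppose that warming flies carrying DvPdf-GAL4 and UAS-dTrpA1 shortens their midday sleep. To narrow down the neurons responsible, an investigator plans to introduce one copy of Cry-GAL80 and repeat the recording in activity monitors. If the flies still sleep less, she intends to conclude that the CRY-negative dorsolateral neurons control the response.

That conclusion would be premature. One Cry-GAL80 copy blocks this driver in the fifth s-LNv and the CRY-positive LNd, but the PDF-positive s-LNvs continue to express a reporter, despite being regarded as CRY-positive. Whether they make enough dTrpA1 to respond is unproven, so they remain candidates.

Image a GFP reporter in the experimental genotype beside the driver without GAL80, using a PDF co-stain and identical, non-saturating settings. To exclude these neurons, first add Pdf-GAL80 and image that combination. Until their expression is shown to be gone, list them among the targeted cells.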